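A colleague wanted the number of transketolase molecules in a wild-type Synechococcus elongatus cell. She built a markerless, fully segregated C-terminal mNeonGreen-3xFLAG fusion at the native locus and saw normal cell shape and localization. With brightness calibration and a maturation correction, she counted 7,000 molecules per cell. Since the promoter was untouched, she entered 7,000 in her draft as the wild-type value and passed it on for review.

The counted protein carries a C-terminal mNeonGreen-3xFLAG tag, which in this organism tends to cut abundance roughly in half. Neither a native promoter nor a Calvin cycle role protects against that, and optical corrections cannot restore missing protein. She should divide by the tagged-to-wild-type ratio, provisionally 0.5, and report about 14,000 copies. Evidence for that default is limited, and her enzyme might be unaffected. For a firm value, she should measure the ratio by mass spectrometry of matched tagged and wild-type lysates, using shared peptides normalized to the bulk proteome.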